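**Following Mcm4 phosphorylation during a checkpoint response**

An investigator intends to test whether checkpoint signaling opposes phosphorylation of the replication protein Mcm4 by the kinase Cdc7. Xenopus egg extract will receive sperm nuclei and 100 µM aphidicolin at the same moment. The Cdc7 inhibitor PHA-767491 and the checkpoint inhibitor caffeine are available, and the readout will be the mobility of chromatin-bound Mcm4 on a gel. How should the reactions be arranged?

Add the aphidicolin with the sperm, as intended. Delayed dosing is a consideration for etoposide, which traps topoisomerase II on DNA. In Xenopus egg extract, 300 µM etoposide given at the outset restricts nuclear size and decreases chromatin-bound Cdc7, and caffeine does not recover the Cdc7. Because laboratories' findings diverge, etoposide users compare early and late addition in their own extracts. Aphidicolin inhibits DNA polymerases and does not trap topoisomerase. In this extract it activates the checkpoint without visibly diminishing the Mcm4 shift, so no delay is needed to preserve that readout.

1. Prepare extract with sperm at 10 ng DNA/µl, and divide it immediately among five tubes.
2. Give the first tube vehicle, the second 100 µM aphidicolin, the third 0.75 µM PHA-767491, and the fourth both drugs. Give the fifth both drugs plus 5 mM caffeine. Keep the solvent concentration equal throughout.
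3. Incubate at 23 °C, and withdraw samples from every tube at the same times after sperm addition.
4. Isolate the chromatin, resolve equal amounts by SDS-PAGE, and blot for Mcm4.
5. Compare the slower-migrating, phosphorylated Mcm4 with total Mcm4 in each lane.

The drug combination is the most important part of the design. Aphidicolin alone leaves the shift looking normal, so that lane cannot reveal the checkpoint's influence. With Cdc7 partly inhibited, aphidicolin removes nearly all of the shift in egg extract, and caffeine reverses this effect. PHA-767491 causes a partial loss by itself, which makes its single-drug lane the proper baseline for the combination.

Start all five reactions with their drugs present, and read the additional, caffeine-reversible loss of the shift as the checkpoint's contribution.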